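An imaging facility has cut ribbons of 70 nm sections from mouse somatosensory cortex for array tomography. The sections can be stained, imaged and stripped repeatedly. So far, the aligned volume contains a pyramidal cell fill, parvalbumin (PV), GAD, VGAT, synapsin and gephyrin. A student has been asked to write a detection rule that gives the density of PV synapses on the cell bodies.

The usual rule pairs each bouton with gephyrin, but even in thin sections this can discard around a fifth to a third of somatic inhibitory synapses.

**1. Which rule should the student write?**

She should restain for GABA-A receptor α1 and, with gephyrin hidden, find PV boutons touching the soma. A synapse needs GAD, VGAT and synapsin together on at least two consecutive sections, plus adjacent α1 on the somatic side on at least one. Dividing the count by somatic surface area gives density.

**2. Why not multiply the gephyrin count by a constant?**

The detected fraction varies between cells and methods, and the missed boutons tend to be smaller. She should score gephyrin afterwards and report appositions, confirmed synapses and the gephyrin-positive fraction separately.

**3. How can she tell whether this applies to her tissue?**

The evidence is limited and laboratories differ. She should confirm strong gephyrin on nearby dendrites, then examine some negative contacts by electron microscopy. Undetected gephyrin may simply be scarce, and does not establish that a synapse is silent.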